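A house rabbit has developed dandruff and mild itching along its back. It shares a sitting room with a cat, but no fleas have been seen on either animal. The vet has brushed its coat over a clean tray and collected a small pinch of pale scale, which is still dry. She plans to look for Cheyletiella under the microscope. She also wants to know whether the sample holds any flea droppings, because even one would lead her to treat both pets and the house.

We can work out what to do by following the droppings from flea to tray.

A flea feeds on blood and passes much of it as dry pellets. If fleas are few and the rabbit grooms, only a fragment or two may reach the tray, mixed with far more scale.

In liquid paraffin, each fragment stays its original size and must be picked out from everything around it. On wet paper, its blood dissolves and spreads into a larger coloured ring. This is the likely reason that paper reveals traces more often. In dogs, microscopy alone can miss approaching half of the positives that the two tests find together.

The vet therefore needs paper for the dirt, but she still needs a slide for mites, and the slide occasionally catches dirt that the paper does not. Since the same material cannot serve both tests, the procedure follows.

1. Remove the hair, exclude bloody crusts and halve the debris before adding any liquid.
2. Scatter one half on white blotting paper, add three drops of water and let it dry for ten minutes.
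3. Mount the other half in liquid paraffin. With moderate light and a lowered condenser, scan the whole coverslip in rows at ×40 total magnification for dark red commas or round particles, mites and eggs.
4. Tap the back of the paper to shed the debris, and look for reddish halos.
5. Record flea dirt if there is even one halo or characteristic particle. A lone fragment can land in only one half, so a negative cannot cancel a positive. Write "not detected" only when both are negative.

If only the paper is positive, check the rabbit for bleeding scratches. If no mites appear and suspicion remains, collect more material. Paper's advantage in rabbits is an inference from limited experience in dogs, which she can check by logging both results for each patient.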